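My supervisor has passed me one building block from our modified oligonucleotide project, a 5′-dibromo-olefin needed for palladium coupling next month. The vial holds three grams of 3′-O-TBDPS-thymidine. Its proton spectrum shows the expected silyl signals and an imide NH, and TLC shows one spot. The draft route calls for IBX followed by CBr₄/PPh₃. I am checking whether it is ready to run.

This sequence runs into trouble on 2′-O-methyluridine and 2′-deoxy-2′-fluorouridine, where an unprotected base can lead to a polar dead end. The tentative explanation is that the 2′-substituent favors a pucker that puts the aldehyde near the uracil, and those substrates call for N3 benzoylation. My vial contains thymidine, which has no 2′-substituent and goes through with its NH free. Protecting it would only cost steps and material, so the draft stands.

I will heat the alcohol with 2.5 equivalents of IBX in acetonitrile for two hours, using an 85 °C bath and a shield. After chilling and filtering, I will coevaporate with dry acetonitrile and keep the aldehyde crude. Meanwhile, 2 equivalents of CBr₄ and 4 of PPh₃ can stir in dichloromethane at 0 °C for 30 minutes. I will add the aldehyde dropwise and give it two hours at room temperature. Aqueous workup, precipitation of phosphine oxide in cold ether, and a hexane and ethyl acetate column will finish the job. I will confirm the vinyl doublet and the dibromide isotope pattern before handing it over.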